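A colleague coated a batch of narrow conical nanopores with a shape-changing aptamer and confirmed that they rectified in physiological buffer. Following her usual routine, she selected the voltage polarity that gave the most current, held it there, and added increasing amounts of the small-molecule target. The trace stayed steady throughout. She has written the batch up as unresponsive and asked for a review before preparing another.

Most people would recoat, but she should first reverse the voltage. Switching changes the layer's charge density and probably its ion permeability. These effects tend to cancel on the high-current branch she recorded, and add on the low-current branch. She should repeat the titration with full sweeps and plot (I − Iblank)/Iblank on the low-current side, normally near +0.5 V inside relative to the bath. An expanding aptamer should raise that current, a contracting one should lower it, and a scrambled control should leave it unchanged. Her flat trace alone does not establish failure.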